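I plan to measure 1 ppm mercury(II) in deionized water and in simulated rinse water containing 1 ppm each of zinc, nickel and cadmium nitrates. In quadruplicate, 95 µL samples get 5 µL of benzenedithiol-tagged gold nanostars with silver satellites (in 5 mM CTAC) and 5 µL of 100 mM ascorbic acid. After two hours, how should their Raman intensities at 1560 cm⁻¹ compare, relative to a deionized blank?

If this assay gave a wrong answer despite a good blank, the likeliest hidden step would be the other metals altering the particles, since the blank contains none of them. The intended chemistry is that ascorbic acid reduces mercury(II), which amalgamates with the silver satellites and degrades the hot spots that enhance the benzenedithiol signal.

Could zinc, nickel or cadmium imitate that? Their standard reduction potentials are about −0.76, −0.26 and −0.40 V, against +0.85 V for mercury. Ascorbic acid cannot appreciably reduce them under these conditions, and they cannot oxidise silver. They also bind thiols far less strongly than mercury does, so they are unlikely to strip the reporter. Their roughly eightfold combined molar excess over mercury, about 40 µM against 5 µM, cannot overcome those differences.

They might instead aggregate the particles during the two hours, changing the enhancement. However, they add only about 0.1 mM ionic strength, less than your reagents contribute, and the positively charged CTAC coating repels metal cations. Salt-driven aggregation would probably need much higher concentrations.

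I would expect both mercury samples to show a clearly lower intensity at 1560 cm⁻¹ than the deionized blank, and to be approximately equal to each other. The size of the drop depends on your particle loading, but it should reflect mercury in both waters. A mercury-free rinse sample would document that selectivity and should read close to the blank.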